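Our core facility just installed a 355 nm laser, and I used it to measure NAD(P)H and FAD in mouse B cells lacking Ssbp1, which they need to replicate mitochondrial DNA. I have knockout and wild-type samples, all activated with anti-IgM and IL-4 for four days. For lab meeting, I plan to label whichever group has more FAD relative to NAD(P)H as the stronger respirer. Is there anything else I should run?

That label could credit your knockout with better respiration when it has worse. Chronic replication defects can prevent activation's usual NAD(P)H increase, lifting FAD/(NAD(P)H+FAD), whereas brief inhibition lowers it. Add resting samples from both genotypes to reveal that shortfall. Let all samples settle for 45–60 minutes, in parallel buffers with and without glucose, then compare NAD(P)H before oligomycin (around 10 µM) and once it levels off. Respiring cells brighten, so suspect impairment if high-ratio cells hardly change. Experience across labs is mixed, so back up your conclusion with an oxygen consumption assay.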